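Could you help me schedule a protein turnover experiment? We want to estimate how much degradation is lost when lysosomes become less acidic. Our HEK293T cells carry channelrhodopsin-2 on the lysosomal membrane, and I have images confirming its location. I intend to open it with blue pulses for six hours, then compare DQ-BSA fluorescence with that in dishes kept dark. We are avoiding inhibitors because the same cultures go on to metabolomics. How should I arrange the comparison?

Change the opsin first, because your design would probably measure increased degradation. Although ChR2 passes protons, it acidifies HEK293T lysosomes while V-ATPase is active. It raises their pH only once that pump is blocked, which your drug-free design rules out.

1. Express mCherry-tagged lysosomal NpHR3.0, a chloride pump that raises pH without inhibitors.
2. Verify the direction in sister dishes coexpressing lysosomal pHluorin. Stimulate at 594 nm and image with dim 488 nm light. Subtract background and divide by the prestimulation signal to obtain F/F0, which should climb within about three minutes.
3. Use the lowest power that gives a clear response while equally illuminated cells with only tag and reporter remain flat.
4. For the six-hour run, start with 80 ms yellow pulses at 5 Hz and about 2 mW/cm². Recheck pH along the way, since the shift's duration is not established.
5. Compare DQ-BSA signal against dark cells and illuminated nonconducting-opsin controls, expecting less degradation.

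Attribute the loss to NpHR3.0 activation, since these controls cannot separate pH from voltage or other ions.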